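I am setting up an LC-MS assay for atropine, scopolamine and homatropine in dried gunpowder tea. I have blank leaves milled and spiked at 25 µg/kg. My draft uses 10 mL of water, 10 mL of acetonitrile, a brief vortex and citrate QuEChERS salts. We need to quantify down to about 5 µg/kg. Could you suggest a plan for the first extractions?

Leave out the water, and shake the powder in acetonitrile alone for about 30 minutes before adding salts. Your three bases are protonated at citrate pH, which probably explains why hydration gives much weaker peaks: they can stay behind in the aqueous phase. The longer shake also helps extract them.

This advice has only modest backing, so run your wet version alongside, matching the spike, shaking time and acetonitrile volume. Judge by raw areas, as corrected recoveries can look excellent despite heavy losses. Bring water back only if it earns its place.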